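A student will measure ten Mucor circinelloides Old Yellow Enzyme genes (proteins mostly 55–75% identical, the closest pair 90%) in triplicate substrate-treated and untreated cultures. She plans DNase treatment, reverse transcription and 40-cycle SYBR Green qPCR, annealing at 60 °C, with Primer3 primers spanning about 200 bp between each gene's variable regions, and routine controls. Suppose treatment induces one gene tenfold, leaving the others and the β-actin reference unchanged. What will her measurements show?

SYBR Green fluoresces when bound to any double-stranded DNA, so the specificity of each assay comes from its primers. The product roughly doubles each cycle, and a sample with more starting cDNA crosses the detection threshold earlier. A tenfold difference corresponds to about 3.3 cycles at full efficiency. Subtracting the β-actin threshold cycle (Ct) corrects for differences in input, and comparing treated with untreated cultures then gives the fold change.

With a gene family, the natural question is whether primers for one member also amplify another, making an unchanged gene look induced. That would require both primers to bind the induced relative well enough to be extended at 60 °C. Genes whose proteins are 55–75% identical offer plenty of sequence differences. Even the pair at 90% will usually differ more at the DNA level because of synonymous substitutions, and she is placing her primers in the variable regions, where differences are concentrated. Several mismatches, particularly near the 3′ ends, strongly suppress amplification, so cross-priming is unlikely to alter the result. DNase treatment and the routine controls cover genomic DNA and primer dimers.

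Her measurements should therefore show one gene induced about tenfold and the other nine essentially unchanged. The induced gene will cross the threshold roughly 3.3 cycles earlier in treated cultures after normalisation, giving a ΔΔCt of about −3.3 and a relative expression near 10. The other nine, including its closest relative, will have ΔΔCt values near zero and fold changes near 1. The β-actin Ct will be similar in both conditions for equal RNA input. Variation between cultures might move individual values by roughly half a cycle, but a tenfold induction should stand well clear of that scatter with three replicates.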